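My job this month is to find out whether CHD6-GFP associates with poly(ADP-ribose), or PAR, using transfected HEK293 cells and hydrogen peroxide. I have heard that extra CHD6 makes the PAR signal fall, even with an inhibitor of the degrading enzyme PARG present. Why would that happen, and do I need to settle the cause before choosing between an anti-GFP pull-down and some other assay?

The drop itself is established. After peroxide, HEK293 cells overexpressing CHD6-GFP contain far less PAR than cells with GFP alone. I also know that the effect needs CHD6's ATPase and double chromodomain, at least in A549 cells with their own CHD6 deleted.

The favored explanation is that CHD6 strengthens antioxidant defenses, leaving less DNA damage to trigger PAR synthesis. Overexpressing the antioxidant enzyme HMOX1 also lowers PAR in those deleted cells, which fits the idea without proving it. CHD6 might instead compact chromatin or act at the lesions themselves.

My choice does not depend on which is right. An anti-GFP precipitate would come from cells with too little polymer, so a blank PAR lane could hide a real association. I need to provide the PAR myself.

1. I will lyse the cells in NETN with protease inhibitors and 5 µM PARG inhibitor, which keeps the added polymer intact.
2. Working at 4 °C, I will coat streptavidin-agarose for 30 minutes with 50 µL of 10 µM biotin-PAR in PBS.
3. I will quench for 15 minutes in 500 µL of 80 µM biotin in 1 mM Tris, pH 8.8, and wash twice in NETN.
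4. I will rotate 2 mg of extract with 5 µL of packed beads for 2 hours.
5. After up to five NETN washes, I will blot for GFP.

Alongside, I need biotin-only beads, a GFP-only extract and CHD4 as a known binder. This procedure recovers CHD6. I can describe that as association with supplied PAR, although a partner in the extract could be bridging the two, and binding to the cells' own PAR remains a separate question.

If I later move to another protein, I will first compare its total PAR with that of tag-only cells and use beads if it is much lower. For CHD6, I am ordering biotin-PAR now.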